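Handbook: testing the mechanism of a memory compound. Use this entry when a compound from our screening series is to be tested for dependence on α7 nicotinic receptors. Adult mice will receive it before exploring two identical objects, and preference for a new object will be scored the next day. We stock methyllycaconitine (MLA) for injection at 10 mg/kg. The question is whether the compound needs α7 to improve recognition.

1. Validate the pretreatment first. MLA is potent in vitro, but limited evidence suggests that 10 mg/kg occupies only about a sixth of mouse brain α7 receptors. A compound could keep working through the rest.
2. Run vehicle, a known selective α7 agonist, and that agonist plus MLA, using our route, timing and task. MLA results differ between labs. If the agonist's benefit survives, a negative result with your compound is uninformative.
3. For a new design, consider choosing the blocker by measured brain occupancy. NS-6740, which desensitizes α7, occupies nearly all these receptors at 10 mg/kg subcutaneously. Given 10 minutes before BMS-933043 (0.3 mg/kg subcutaneously) and 40 minutes before training, it abolishes that agonist's 24-hour recognition benefit in male C57Bl/6 mice. Confirm the block under any other conditions.
4. Include blocker alone, ideally where untreated mice remember well, so that impairment can show.
5. Count a properly controlled block as support for α7. Record a failed MLA block as inconclusive until receptor blockade is verified.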